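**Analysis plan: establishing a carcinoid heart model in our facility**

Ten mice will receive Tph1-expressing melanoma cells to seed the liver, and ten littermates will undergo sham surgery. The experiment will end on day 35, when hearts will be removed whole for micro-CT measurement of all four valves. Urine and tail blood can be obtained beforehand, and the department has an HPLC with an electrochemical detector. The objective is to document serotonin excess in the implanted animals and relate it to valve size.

Most investigators would begin with urinary 5-HIAA, as clinicians do. In these mice it can remain near control levels despite valve remodeling, so it will be secondary and cannot disqualify the model. Tail blood may also look normal, probably owing to clearance in the lungs.

Our main measurement will therefore be urinary serotonin. We will collect urine from days 34 to 35 in individual metabolic cages and freeze the full 24-hour sample promptly. Thawed urine will be centrifuged (2,000 × g, ten minutes, 4°C) and brought to pH 2–3. Unconjugated serotonin will be separated on a C18 column and detected electrochemically against 50–5,000 nM standards. Using each sample's creatinine, we will compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between groups.

Reports from other groups do not all agree, so we will check whether this value, or 5-HIAA, better follows tricuspid and pulmonary volumes here. We will also confirm mitral and aortic sparing. Any cutoff will come from our shams and require a second cohort. Without unmodified tumors, nonspecific tumor effects cannot be excluded.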